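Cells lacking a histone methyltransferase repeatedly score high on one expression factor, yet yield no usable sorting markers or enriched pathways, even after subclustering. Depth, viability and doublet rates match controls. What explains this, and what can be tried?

My best bet is sporadic derepression, making the factor an axis of variability rather than a shared state. Each cell switches on a different handful of normally silenced genes, so the factor detects their sum while no gene marks the population. The targets would share a chromatin state rather than a function, explaining the missing pathways.

To check this for your enzyme, count the top-loading genes detected per cell against depth-matched controls, then examine coexpression within the knockouts. More genes with little correlation, even among top scorers, supports this explanation. Next, shuffle each gene across cells and refit. Compared with shuffled factors, yours should have less similar top cells and better track within-clone spread in PCA. Small shifts in already expressed genes suggest a weak, graded program, best tested by pseudobulk across replicates. A signal confined to one clone suggests a clonal effect, such as a copy number change.

Then I would try the following:

- Test the genes for overlap with wild-type domains of the enzyme's mark and for genomic clustering, using an expression-matched background.
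- Requantify with transposable elements included, especially for an H3K9 enzyme, and relax filters that discard rarely detected genes.
- Run spike-in CUT&RUN to see whether those loci lose the mark.
- Check by single-cell ATAC whether high-scoring clones have more variable accessibility.
- Rescue with wild-type and catalytically dead enzyme, bearing in mind that lost silencing does not always return.

If you need to sort, try pooled RNA flow-FISH probes against 10 to 20 top genes in one color, expecting a mixed population. Failing that, profile subclones to see whether high scores are heritable, or simply use the per-cell derepression score as your phenotype.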